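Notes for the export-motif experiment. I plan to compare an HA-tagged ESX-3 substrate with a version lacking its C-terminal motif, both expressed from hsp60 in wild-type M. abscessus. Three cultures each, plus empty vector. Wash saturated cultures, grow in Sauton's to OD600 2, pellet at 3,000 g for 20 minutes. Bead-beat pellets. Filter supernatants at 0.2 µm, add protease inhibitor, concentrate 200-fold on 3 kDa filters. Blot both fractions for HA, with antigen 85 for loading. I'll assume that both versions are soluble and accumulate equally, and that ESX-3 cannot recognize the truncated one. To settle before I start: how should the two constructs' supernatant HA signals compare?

If both versions accumulate equally and only one is recognized, the supernatants should differ, unless something else releases the protein or suppresses export. I'll start with lysis, since hsp60 will build a large intracellular pool. Washing removes material released by the saturated starter, 3,000 g is gentle for mycobacteria, and filtration removes stray cells before concentration. Bead-beating touches only the pellets. Concentrating 200-fold enriches leaked and secreted protein alike, so it may reveal a faint background without changing their ratio. Leakage would have to rival export to hide the difference, which seems unlikely in growing cultures. Antigen 85 is itself secreted and can't report lysis, so I'd also probe for cytoplasmic RpoB or GroEL2.

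What else does the medium do? Standard Sauton's contains ferric ammonium citrate, and iron represses esx-3 through IdeR. The hsp60 promoter frees my substrate from that control, but the machinery remains subject to it. Repression would have to be nearly complete to erase the comparison, and I'd expect some basal export, detectable after this much concentration. Iron is therefore more likely to weaken my positive band than abolish it.

Then there are the filters. They can adsorb dilute protein, and any Tween added against clumping can concentrate as micelles and distort small bands. Both constructs should suffer similarly, and a 3 kDa membrane should retain even a small Esx protein. I'd use low-binding filters and leave detergent out of the final culture.

I expect a clear supernatant HA band for the full-length protein and a much weaker or absent one for the truncation, with similar pellet HA, similar antigen 85 and no specific HA band from empty vector. A trace of truncated protein that tracks the cytoplasmic marker would indicate leakage. If the full-length band is also faint, I'd lower the iron first.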